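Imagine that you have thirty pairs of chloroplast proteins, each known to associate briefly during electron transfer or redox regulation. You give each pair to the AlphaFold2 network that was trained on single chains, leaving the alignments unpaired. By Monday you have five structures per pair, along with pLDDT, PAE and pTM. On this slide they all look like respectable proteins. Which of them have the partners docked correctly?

You will want to sort by confidence, but interface energy generally does better. Wrong poses often have beautifully folded chains that hardly touch. Restricting pLDDT to the interface only gets you about as far as pTM, unless you are seeking nearly perfect models.

So relieve clashes with FastRelax, keeping backbone and side chains constrained throughout. Then calculate the REF15 cross-interface energy in InterfaceAnalyzer. Around minus sixteen or lower means probably correct, with confidence as supporting evidence. Labs disagree about how well this holds, so try it first on similar complexes whose structures you know.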